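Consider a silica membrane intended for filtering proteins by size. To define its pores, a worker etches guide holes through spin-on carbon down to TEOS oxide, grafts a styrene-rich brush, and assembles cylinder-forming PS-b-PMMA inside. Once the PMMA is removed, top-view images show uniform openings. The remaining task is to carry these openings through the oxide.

A brush-clearing etch may fall far short. The same brush can leave carbon PS-wetting and oxide PMMA-wetting. The floor then collects its own PMMA layer, whose attached PS forms a plug tens of nanometers thick beneath the opening. Anneal lamellar PS-b-PMMA, 1.25 periods thick, on brushed coupons of both materials. Islands indicate PS wetting, while holes, as on a bare oxide reference, indicate PMMA wetting. Measure the residue by cross-sectional TEM. Before etching the oxide, apply directional oxygen plasma for that thickness divided by the in-hole rate, plus overetch, provided enough mask survives.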